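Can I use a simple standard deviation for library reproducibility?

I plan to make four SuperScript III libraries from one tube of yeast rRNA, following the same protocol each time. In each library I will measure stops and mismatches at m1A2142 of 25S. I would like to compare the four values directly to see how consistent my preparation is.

Best answer: Yes. Trouble arises when signals from different sites are read as relative methylation. For example, SuperScript III gives much less signal at yeast 25S position 2142 than at the equally methylated 645. Your libraries examine one site in RNA from one tube, so both the site and its methylated fraction are identical, and the spread is technical variation.

For each library, divide stops plus mismatches by all reads reaching 2142, stopped reads included. Compare the four values directly and report their mean and standard deviation.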